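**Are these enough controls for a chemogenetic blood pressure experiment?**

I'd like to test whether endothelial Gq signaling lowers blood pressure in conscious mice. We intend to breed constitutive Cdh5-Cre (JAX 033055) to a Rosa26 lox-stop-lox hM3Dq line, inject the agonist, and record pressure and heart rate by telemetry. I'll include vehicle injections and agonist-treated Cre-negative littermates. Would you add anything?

The stock number stands out. With Rosa26 HyPer-DAAO in C57BL/6 mice, 033055 turns on expression in almost every nodose and lumbar dorsal root ganglion (DRG) neuron. That isn't established for hM3Dq, but plan for it. Exciting vagal afferents can lower pressure by reflex, and neither of your controls would distinguish that from an endothelial response.

Breed the same hM3Dq allele to Tie2-Cre (JAX 008863), which leaves DRG neurons without detectable HyPer-DAAO. Confirm that the receptor works in vessels from both crosses, and dose them identically. Stain untreated DRG and nodose ganglia for the receptor, NeuN and CD31, with Cre-negative carriers as controls. The nodose sections are essential, as Tie2-Cre's behavior there is unsettled.

Why neurons get targeted is unresolved. Brief fetal Cdh5 promoter activity might remove the stop cassette for good, or this particular Cre transgene might be misexpressed in neurons. Staining won't distinguish those explanations, and your next step is the same under either. Add the Tie2-Cre cohort, and favor endothelium if its pressure falls while its sensory neurons are unlabeled.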